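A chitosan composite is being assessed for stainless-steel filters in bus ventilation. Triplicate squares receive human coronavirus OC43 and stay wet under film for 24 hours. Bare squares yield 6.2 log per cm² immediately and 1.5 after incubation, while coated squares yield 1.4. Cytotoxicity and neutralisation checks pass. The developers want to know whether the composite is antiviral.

The bare squares lost nearly five logs, whereas natural decay should cost roughly one or less.

Let U₀ be the starting log titre, d the decay, s the extra loss on steel and a the extra loss on the coated article. Bare squares end at U = U₀ − d − s, and coated squares at C = U₀ − d − a. Hence U − C = a − s, which is near zero whether both surfaces are inert or both are potent.

Separating the terms requires an inert surface. Repeat with at least three sterile plastic dishes, matching inoculum, film, incubation and recovery. Their titre is P = U₀ − d, so d = U₀ − P, s = P − U and a = P − C. Label the last as nonstandard, and remember that exposed metal or retained virus may contribute.

For U − C to measure the coating, s must approach zero. Dry 75 µL on 2.5 cm squares and on plastic, uncovered in a safety cabinet for about three hours, then titrate. Evidence that drying leaves steel inactive is narrow, so confirm that U stays near P before crediting the composite.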